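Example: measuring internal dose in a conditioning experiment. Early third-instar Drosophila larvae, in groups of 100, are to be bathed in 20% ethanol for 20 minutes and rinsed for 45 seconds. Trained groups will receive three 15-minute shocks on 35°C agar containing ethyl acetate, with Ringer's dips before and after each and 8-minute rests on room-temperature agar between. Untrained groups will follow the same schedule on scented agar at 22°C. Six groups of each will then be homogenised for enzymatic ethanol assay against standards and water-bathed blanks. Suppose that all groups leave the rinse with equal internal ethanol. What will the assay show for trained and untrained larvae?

The enzymatic assay measures the ethanol remaining at homogenisation. Once larvae leave the bath, they lose ethanol through metabolism, evaporation and diffusion into the agar and Ringer's. A larva weighs only about a milligram and reaches the agar's temperature within seconds, so all these routes speed up almost as soon as a shock begins.

Would the heating last long enough to matter? A few seconds would make little difference, but these larvae spend 45 minutes of a roughly hour-long schedule 13°C warmer than their controls. That roughly doubles ethanol's vapour pressure and could raise enzyme rates by a similar factor. The dips and rests are shared, but the extra heat is not.

Trained larvae should therefore contain less ethanol than untrained larvae, with both below their starting level. The size of the gap needs measuring, and it could be hidden if both approach the blanks by the end. Sample after the rinse and after each shock, because the untrained groups will overstate the dose present during training.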